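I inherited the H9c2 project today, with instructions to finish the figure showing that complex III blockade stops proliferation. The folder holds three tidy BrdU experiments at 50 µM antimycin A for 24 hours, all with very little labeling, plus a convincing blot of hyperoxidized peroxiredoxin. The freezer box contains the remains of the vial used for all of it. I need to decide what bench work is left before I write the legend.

Antimycin lots can oxidize peroxiredoxins equally and still differ in whether they arrest H9c2 cells. It is a fermented mixture, so even at saturation I may be looking at something peculiar to this vial.

My priority is therefore to save the remainder and order two different lots, one from another supplier. I'll titrate all three against vehicle in each repeat, checking that oxygen consumption stays suppressed. I'll pilot a sparse seeding, since the newcomers may allow almost normal growth.

For each lot I want BrdU, Annexin V/7-AAD and the change from vehicle in doublings, taken as log2(final nuclei/initial nuclei). I'll stay with one serum batch, then try another. ATF4, CHOP and HO-1 go on one blot, where excess induction is only a warning.

If every lot arrests, ideally along with myxothiazol, the legend stands. If one blocks respiration throughout and cells still divide, blockade isn't enough here, and I'll show each lot separately. Little is known about how often lots disagree or why, so I won't call it contamination.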